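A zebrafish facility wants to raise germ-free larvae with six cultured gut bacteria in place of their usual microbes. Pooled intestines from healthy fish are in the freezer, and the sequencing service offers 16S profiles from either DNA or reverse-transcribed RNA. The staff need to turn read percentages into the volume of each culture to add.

Suppose taxon i has Nᵢ cells, each yielding cᵢ templates. Its read share is approximately Nᵢcᵢ/Σ(Nc), which equals its cell share when all yields match. For DNA, c reflects gene copies, a real but fairly stable bias. For RNA, it reflects ribosomes, which vary with both taxon and growth. Mixing cells by RNA share therefore turns extra ribosomes into extra bacteria, potentially making survival worse than with none.

Default to DNA, mixing equally dense cultures by shareᵢ = mean abundanceᵢ/Σ(chosen members' means). Findings vary between laboratories, so check survival and growth against naturally colonized and germ-free fish.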